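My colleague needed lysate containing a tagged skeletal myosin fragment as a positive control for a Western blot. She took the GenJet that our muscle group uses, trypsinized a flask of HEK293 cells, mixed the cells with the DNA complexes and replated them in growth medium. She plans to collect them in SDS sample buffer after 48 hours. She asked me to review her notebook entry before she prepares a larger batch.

The most important step is to establish whether the cells must fuse after transfection. When C2C12 myoblasts have to become myotubes, exposing them to GenJet in suspension impairs differentiation and leaves little protein. That situation calls for transfecting an intact, nearly confluent monolayer and starting differentiation a few hours afterward.

Her entry involves the same reagent and a muscle protein, but the host is HEK293. These cells do not form myotubes, and they commonly tolerate transfection during replating. There is no differentiation to protect. Striated myosin motors often fold poorly outside muscle cells, but a denatured blot control does not need to be active.

I see no reason to change her procedure. She should confirm that the cells have reattached, harvest at 48 hours as planned and run a few dilutions beside untransfected lysate. A band of the predicted size found only in the transfected sample would show that the control is suitable. She can then scale up the same way and freeze single-use aliquots.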